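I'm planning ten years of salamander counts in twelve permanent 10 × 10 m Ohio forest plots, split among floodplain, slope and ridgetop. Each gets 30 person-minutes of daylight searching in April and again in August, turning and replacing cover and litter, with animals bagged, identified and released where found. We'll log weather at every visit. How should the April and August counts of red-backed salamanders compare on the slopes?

You would expect April counts to be well above August counts. Red-backed salamanders have no lungs and need moist skin to breathe, so they gather under logs, rocks and litter in the cool, damp spring. By August, Ohio slopes are usually warm and dry at the surface, and most animals have moved down into burrows and root channels, beyond the reach of your search.

Could the April search itself produce that drop by spoiling the cover? It would have to leave the refuges unusable for four months, and you are replacing everything, releasing animals where found and visiting only twice a year, so any such effect should be small. Weather has more influence. A freezing or dry April visit paired with a cool, soaked August one could narrow or occasionally reverse the gap, but that is unlikely to recur across ten years, and your log will identify those visits.

The seasonal expectation holds. April counts should be considerably higher, roughly severalfold, with August often yielding few or none because the salamanders are underground.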